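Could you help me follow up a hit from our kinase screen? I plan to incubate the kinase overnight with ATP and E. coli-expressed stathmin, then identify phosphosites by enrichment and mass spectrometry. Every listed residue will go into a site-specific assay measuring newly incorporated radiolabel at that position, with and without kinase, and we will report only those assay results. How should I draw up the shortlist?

Send every confidently localised site on to your radiolabel assay. Bacterially expressed substrates can yield phosphosites without added kinase, to an extent that differs between labs, so anyone assigning targets from identifications must check their batch with replicated ATP-only controls. Your list only nominates candidates, however, and your assay already makes the check by measuring new phosphate at each residue with and without kinase. An extra hit will cost some bench time without becoming a false assignment. Run the mapping as planned, and take the whole list forward.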